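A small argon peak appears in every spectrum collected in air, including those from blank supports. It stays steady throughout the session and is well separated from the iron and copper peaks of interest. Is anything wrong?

No, nothing is wrong. Air contains about 0.93% argon, which the beam excites on its way to the sample, giving a peak at 2.96 keV and a weaker one at 3.19 keV. A steady signal that also appears in blanks is exactly what you should expect, and it won't interfere with iron at 6.40 keV or copper at 8.05 keV.

Carry on measuring, with two things in mind:

- Include argon in your spectral fit so that its counts aren't assigned to the background or to nearby potassium.
- If you later need weak lines in that region, such as the silver or cadmium L lines, use helium or vacuum to remove the peak. For iron and copper, air is fine.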